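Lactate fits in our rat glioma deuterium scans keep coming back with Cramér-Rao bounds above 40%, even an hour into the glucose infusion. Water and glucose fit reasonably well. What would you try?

My best bet is that a weak lactate peak is trading off against lipid and baseline near 1.3 ppm, especially if its linewidth and phase are free. Sum the tumor spectra from the last 20 to 30 minutes, after frequency alignment, and compare them with the preinfusion scan and contralateral brain.

If a peak appears, constrain the fit. Fix lactate about 3.4 ppm below water, share the phase after correcting for acquisition delay, and tie its linewidth to water's. Fit without line broadening. Any preinfusion signal there is probably scalp lipid, which you can subtract or include as a fixed component.

If the peak is barely visible, suspect low SNR or partial volume. Center the coil and a voxel on the tumor, and shim locally. Lactate's T1 is around 300 ms, much longer than glucose's, so short repetition times penalize it. Try a TR of 300 to 400 ms with a 70 degree flip.

If nothing appears, production may be low. Check that blood glucose rises to roughly 10 to 15 mM, keep the animal at 37 °C, and try a larger tumor within your endpoints.

Failing that, report one pooled tumor value from 60 to 90 minutes. Filter on absolute Cramér-Rao bounds, since percentage cutoffs discard low values and bias the mean upward.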